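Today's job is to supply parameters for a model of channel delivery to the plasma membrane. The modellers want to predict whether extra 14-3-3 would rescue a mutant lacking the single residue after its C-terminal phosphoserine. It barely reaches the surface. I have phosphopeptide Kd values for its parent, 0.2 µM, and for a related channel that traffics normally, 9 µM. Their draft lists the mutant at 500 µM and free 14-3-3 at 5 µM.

The rescue prediction hangs on that 500 µM, and poor delivery cannot justify it. The missing residue may help the kinase as well as 14-3-3, and a loosely bound tail may lose its phosphate faster. Two moderate defects could produce this phenotype.

I will anchor the mutant to its own parent, multiplying by about 3 to 25 to get 0.6 to 5 µM. That makes it tighter than the working relative, which is plausible because related tails can differ a hundredfold.

The model also needs a phosphorylated fraction, f, for each channel. With excess partner at concentration P, occupancy is about f × P/(Kd + P). At 5 µM, my range gives 0.5f to 0.9f. Extra 14-3-3 could therefore at most double occupancy unless it also raises f by shielding the phosphate. The draft would promise a much larger gain.

I will mark the range as provisional, since it rests on very few tails, and request a phosphopeptide titration. For f, I need phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls.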